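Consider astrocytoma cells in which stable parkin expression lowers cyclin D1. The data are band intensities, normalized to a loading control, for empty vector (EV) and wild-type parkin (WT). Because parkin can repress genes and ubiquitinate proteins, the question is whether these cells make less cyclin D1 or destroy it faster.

At steady state, abundance equals synthesis rate divided by the degradation constant. Mutating Cys431 can alter both terms, so recovery identifies neither. Repression requires nuclear access, whereas cytoplasmic degradation does not. Hence, give intact parkin an N-terminal nuclear export signal (NES), match expression, and verify nuclear depletion and loss of mRNA repression. The remaining decrease divided by the original is R = (EV − NES)/(EV − WT). Values near zero support repression, while values near one mean a cytoplasmic route suffices. This lightly tested argument assumes an active fusion and no nuclear degradation, so check half-lives.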